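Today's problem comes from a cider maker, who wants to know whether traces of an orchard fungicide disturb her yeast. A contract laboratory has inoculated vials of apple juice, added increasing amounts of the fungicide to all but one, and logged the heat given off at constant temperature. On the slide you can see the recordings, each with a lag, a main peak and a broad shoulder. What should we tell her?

You probably want to compare early doubling times. But her yeast must finish the whole fermentation, and its later metabolism may be the sensitive part. Even early on, a higher top speed can conceal a poorer affinity for nutrient.

So change the horizontal axis. Put heat flow, P, against the heat released so far, H. The lag vanishes, and exponential growth becomes a line. Treat peak and shoulder as successive stages, keep H running, and skip the changeover and the final tail.

Fit each stage with P = r0·H·(H0 − H)/(H0 − H + Hf). Think of r0 as top speed, H0 as where the food would run out, and Hf as the food remaining, in joules, at half speed.

Now, stage by stage, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Untreated yeast scores one half on both. A smaller x means poorer apparent affinity, and a smaller y means slower growth when food is scarce. Neither identifies a mechanism. The approach has little testing beyond a couple of metals, so see whether replicate vials agree before advising her.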